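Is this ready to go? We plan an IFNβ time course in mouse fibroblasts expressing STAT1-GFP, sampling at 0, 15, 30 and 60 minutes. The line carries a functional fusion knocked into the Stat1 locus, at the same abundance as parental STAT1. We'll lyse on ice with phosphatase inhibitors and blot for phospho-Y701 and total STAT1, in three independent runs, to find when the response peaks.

Whenever a tagged protein reports on its own pathway, I ask how much of it there is, because an oversupply can become active unprompted. With transient STAT1 overexpression, Y701 is sometimes phosphorylated even in cells lacking the interferon receptor, which blunts the apparent response. Your fusion, however, comes from the native locus at the normal level. There is no surplus to cause that artifact.

Run it as written. Stagger the IFNβ additions so that all wells are harvested together, keep each series on one membrane, and plot phospho-Y701 over total STAT1 against time.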